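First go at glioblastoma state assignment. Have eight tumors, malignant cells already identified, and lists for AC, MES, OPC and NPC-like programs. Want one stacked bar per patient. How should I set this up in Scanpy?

I'd score all eight tumors together, give each cell its highest-scoring state, and plot the fractions per patient.

1. Subset to malignant cells and keep all genes. From raw counts, run sc.pp.normalize_total with target_sum=1e4, then sc.pp.log1p. Avoid batch-corrected values, since correction can remove real patient differences.

2. Check your lists against var_names for outdated symbols. If they are the six Neftel modules, score each, then take the higher of MES1 and MES2 and of NPC1 and NPC2. Keep cell cycle as a separate annotation.

3. Score each list with Adjusted Neighborhood Scoring (ANS), available as a separate Python package, using a control size of 100. It matches controls to each marker's mean expression and drops markers among the 50 most expressed genes. The binned controls in sc.tl.score_genes poorly match abundant markers, giving each list an offset that can push related states into one label.

4. Plot the four distributions on one axis before using idxmax(axis=1). Each list's score should average near zero across the pooled cells. If one wins even in cells with another state's markers, inspect that list. Don't score or scale within patients, because that makes the bars artificially alike.

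5. Mark cells as unassigned when no score is positive, and hybrid when the top two are close. A gap of 0.1 is a starting point to vary.

6. The scores are relative and can't prove a state is present, so validate with a dot plot, expecting GFAP and AQP4 in AC, CHI3L1 and CD44 in MES, PDGFRA and OLIG1 in OPC, and DCX and SOX11 in NPC.

7. Draw the figure with pd.crosstab(adata.obs["patient"], adata.obs["state"], normalize="index").plot.bar(stacked=True).

Put the cell count above each bar and flag any tumor with fewer than about 100 cells. Check that unassigned cells aren't simply the shallowest ones, and remember that a MES-heavy bar can reflect sampling of a hypoxic region.

If many cells are hybrids, add the Neftel four-quadrant plot for each patient, which shows the continuum better. For any group comparison, your sample size is the eight patients.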